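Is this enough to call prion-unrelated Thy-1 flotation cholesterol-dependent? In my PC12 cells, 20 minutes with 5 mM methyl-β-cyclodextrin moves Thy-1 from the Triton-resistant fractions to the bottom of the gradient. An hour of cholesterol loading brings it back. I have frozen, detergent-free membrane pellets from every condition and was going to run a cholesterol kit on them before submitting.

Not yet. Use those pellets to quantify phosphatidylcholine and sphingolipids too, by thin-layer chromatography against standards. Cyclodextrin sometimes lowers them even when the kit shows no change, and cholesterol could bring Thy-1 back by making up for their absence. Not every lab sees this, so let your pellets decide.

Convert each lipid to an amount per milligram of protein, then calculate its loss as 1 − treated/vehicle. Your claim is supported if cholesterol alone decreases and loading returns it to control. If others decrease, claim only cyclodextrin sensitivity with reversal by cholesterol loading.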